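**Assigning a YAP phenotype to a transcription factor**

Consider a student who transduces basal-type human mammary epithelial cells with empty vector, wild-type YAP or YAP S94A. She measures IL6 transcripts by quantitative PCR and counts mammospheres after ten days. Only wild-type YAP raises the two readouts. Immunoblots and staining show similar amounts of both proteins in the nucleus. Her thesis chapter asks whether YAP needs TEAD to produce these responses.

TEAD itself has never been perturbed in this design. Everything rests on S94A, which weakens YAP's association with serum response factor (SRF) as well as with TEAD. The distinction can reverse the answer, because TEAD depletion can increase the very IL6 and sphere responses that the mutation abolishes.

The central experiment is therefore to deplete TEAD while keeping YAP wild type. Silence the expressed paralogs together, commonly TEAD1, TEAD3 and TEAD4, in both vector and YAP cells, alongside control shRNA. Confirm that CYR61 and ANKRD1 decline, since the result otherwise means nothing. For each readout, subtract vector from YAP within each background, then divide the knockdown difference by the control difference. Examine the baselines too.

In healthy cells, a quotient close to zero supports dependence, while one near or above unity opposes it, although residual TEAD remains possible. Intermediate quotients suggest partial dependence or incomplete silencing. Verify specificity with shRNA-resistant TEAD. The SRF mechanism has narrow support and should not be assumed in luminal cells, so test it by parallel SRF depletion.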